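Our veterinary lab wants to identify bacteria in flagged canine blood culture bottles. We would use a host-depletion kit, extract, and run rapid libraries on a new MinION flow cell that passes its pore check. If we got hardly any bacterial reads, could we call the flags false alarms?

**Best answer:** A dud flow cell is the usual suspect, but your pore check covers that.

That check, though, never meets your treated sample. Substances travelling with a sample can weaken a detector that works perfectly without them. In vaccine antibody assays, the preservative thimerosal reaches the plate and lowers the signal, possibly by damaging reagents.

Your equivalent would be depletion residue. With human bottles, depleted extracts can kill pores, probably through carryover. I'd suspect the same for dogs, so you could be dismissing real infections.

Human bottles are mostly microbial already, and depletion gains only about 1.6-fold. Extract 1–1.5 mL of untreated broth with an inhibitor-removal kit, bead-clean at 1.8× if A260/230 is under 2.2, and remove dog reads computationally. To settle it for dogs, measure the host fraction and run split samples, depleted and untreated, on separate flow cells, comparing pore survival and microbial bases per hour.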